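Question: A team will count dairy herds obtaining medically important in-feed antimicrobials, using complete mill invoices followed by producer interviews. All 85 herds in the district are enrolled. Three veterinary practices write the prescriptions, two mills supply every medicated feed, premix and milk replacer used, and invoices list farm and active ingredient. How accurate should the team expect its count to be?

Model answer: Volunteer bias would be the usual objection, but every herd is taking part.

A subtler issue is that sources can corroborate each other merely by leaving out the same cases. For that to happen here, some product would have to reach farms without a mill invoice and also go unmentioned. Where veterinarians sell premixes directly, this can occur, and even perfectly matching lists undercount users.

In this district, the veterinarians prescribe but the mills supply everything. Even a treatment that a producer forgets has an invoice naming the farm and drug. The count should therefore be accurate, with interviews perhaps identifying slightly fewer herds. The team should proceed as planned, counting herds from both mills' invoices and using the interviews to confirm how products were fed.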